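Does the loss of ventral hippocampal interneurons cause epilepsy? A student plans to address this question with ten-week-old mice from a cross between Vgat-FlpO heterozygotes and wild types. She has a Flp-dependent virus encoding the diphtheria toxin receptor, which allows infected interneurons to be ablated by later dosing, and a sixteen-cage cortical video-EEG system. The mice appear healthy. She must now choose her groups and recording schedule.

Most people would first treat carriers and noncarriers alike and compare their seizures a month later. This can greatly overstate the effect. Vgat-FlpO heterozygotes can seize after injection and implantation without ablation. In a susceptible colony, half or more may do so, at rates that can resemble those found weeks after a lesion. The evidence comes from a single colony and the cause is unsettled, so the design must measure the local background.

First, and most importantly, randomize carrier littermates to ablation or control, with identical surgery. Use two kinds of control carrier: receptor-expressing mice given saline and reporter-expressing mice given toxin. Present noncarriers separately, remembering that small groups cannot establish equivalence.

Second, obtain a baseline. Leave two weeks for recovery, then record continuously for at least one week before dosing. At r seizures per day, the probability of an empty record lasting T days is exp(−rT). A mouse averaging one seizure weekly therefore looks unaffected in over a third of week-long recordings. Extend the baseline when seizures are rare or clustered.

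Third, record during ablation and for at least four weeks afterward, analyzing the weeks individually. Extensive ablation may bring severe clusters in the first week, a lull in the second, and a modest excess thereafter.

Fourth, estimate the effect as the mean change in seizure frequency among ablated carriers minus the mean change among control carriers. Verify that control rates remain stable, and examine whether baseline frequency predicts the response.

Finally, limit the conclusion. Where mice seized at baseline, ablation can at most be said to have worsened epilepsy. Where baselines and carrier controls are both missing, its effect is inseparable from the line's susceptibility, whatever the histology shows. Even a controlled experiment leaves open whether prolonged early seizures drove later ones. If well-monitored control carriers stay seizure-free, background susceptibility becomes much less of a concern.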